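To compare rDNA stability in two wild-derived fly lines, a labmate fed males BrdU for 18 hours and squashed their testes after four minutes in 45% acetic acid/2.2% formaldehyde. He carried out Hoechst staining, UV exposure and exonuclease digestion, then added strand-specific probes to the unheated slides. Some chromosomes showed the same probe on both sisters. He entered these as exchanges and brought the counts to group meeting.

These counts cannot yet be trusted. Brief as it was, fixation in 45% acetic acid can generate signal unrelated to BrdU, probably by breaking DNA so that exonuclease attacks either strand. The resulting spots can resemble exchanges or cover them up. He should repeat with fresh testes fixed in 13% acetic acid/4% formaldehyde for 4–5 minutes, taking BrdU-free tissue through the whole procedure alongside. Because this recipe is supported only by practical experience, he should count nothing until that control is essentially blank, reducing the acid further if necessary.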